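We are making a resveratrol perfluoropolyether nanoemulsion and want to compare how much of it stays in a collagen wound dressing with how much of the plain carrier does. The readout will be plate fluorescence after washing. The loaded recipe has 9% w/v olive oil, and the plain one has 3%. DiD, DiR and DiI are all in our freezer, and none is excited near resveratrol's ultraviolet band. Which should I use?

Choose by testing each dye in your droplets, because spectra cannot settle this. Drug and dye crowd into a thin oily layer, where they may interfere without any spectral overlap. Curcumin, for instance, dims DiD while leaving the very similar DiR essentially unchanged. That ranking rests on little evidence and may not transfer to resveratrol.

First give both recipes the same oil content, cosolvent and processing. Extra oil itself brightens DiD and could conceal a loss caused by the drug.

Next make a loaded and a plain emulsion for each dye. Resuspend them, prepare twofold water dilutions from neat to 1:16, and measure triplicates without changing the gain. Set excitation/emission to 644/665 nm for DiD, 750/780 nm for DiR and 549/565 nm for DiI.

Divide the blank-subtracted loaded signal by the blank-subtracted plain signal at each dilution. Pick a dye for which this ratio stays at 1 within the scatter of independent batches. If none qualifies, give each formulation its own calibration, or a brightness difference will be counted as a difference in washout.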